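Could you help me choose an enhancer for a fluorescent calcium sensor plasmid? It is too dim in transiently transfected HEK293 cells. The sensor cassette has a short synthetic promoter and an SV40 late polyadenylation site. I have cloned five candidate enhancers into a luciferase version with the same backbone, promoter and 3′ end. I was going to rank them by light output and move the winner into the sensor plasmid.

Go ahead with that ranking. An SV40 reporter can miss activity when it stands in for a gene whose weak proximal polyadenylation site benefits from an enhancer. Your final cassette uses SV40 too, so the reporter already matches the processing you care about.

Transfect the five plasmids and an enhancerless control at equal molarity, normalize to cotransfected Renilla, and divide each value by the control's. Repeat on three days, take the strongest consistent performer, and check that it brightens the sensor while leaving the cells healthy.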